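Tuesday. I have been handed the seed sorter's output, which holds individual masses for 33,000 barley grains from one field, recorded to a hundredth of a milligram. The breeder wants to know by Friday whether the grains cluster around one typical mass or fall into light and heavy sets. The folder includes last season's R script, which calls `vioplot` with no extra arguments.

Ordinarily I would run that script and count bulges, but its smoothing can fuse equal groups about 2.5 within-group standard deviations apart. Having 33,000 grains will not rescue me, and a textbook bandwidth will not reveal what the package actually does. So I will run `diptest::dip.test(mass)`, then inspect `DataVisualizations::MDplot` beside a fine histogram. A small p-value counts against one mode however tidy the violin appears. If these show nothing, I will write "no evidence of multimodality" and simulate two-group harvests to state what gap I could have caught.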